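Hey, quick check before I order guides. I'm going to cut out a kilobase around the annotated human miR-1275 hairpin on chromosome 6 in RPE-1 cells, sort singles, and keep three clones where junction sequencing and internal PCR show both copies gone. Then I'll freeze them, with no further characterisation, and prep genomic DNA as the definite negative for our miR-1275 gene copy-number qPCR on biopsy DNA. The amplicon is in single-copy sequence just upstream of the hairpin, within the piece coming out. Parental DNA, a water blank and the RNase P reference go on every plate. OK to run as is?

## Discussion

What you need from these clones is DNA that lacks your amplicon but otherwise amplifies normally, so the first thing I wonder is whether the target could survive the deletion. An excised piece can invert or reinsert elsewhere, and a junction read alone could miss that. Your internal PCR should detect a retained piece wherever it sits, though. A small fragment carrying only the qPCR target is conceivable, but unlikely in all three clones, and it would show up on the first plate.

Related sequence elsewhere is the next possibility, because some microRNA hairpins derive from repeats. Your amplicon is in single-copy flanking sequence inside the deletion, so hairpin relatives should not contribute. A mixed clone should likewise have failed the internal PCR.

Then there is what else cloning and cutting might have changed. The clones could carry a larger deletion on one allele, other chromosome 6 damage, off-target edits or altered growth. Those would matter for studying miR-1275 function, but they would not restore the missing template. The RNase P reference gene is on chromosome 14, away from the cut, and even a change in its dosage would leave a zero as a zero. Its amplification also shows that the negative contains usable DNA.

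Cultured-cell DNA will probably be cleaner than biopsy DNA, but that does not undermine its job here, which is to show what the assay reports when the target is absent from a human genome. Parental DNA shows that the assay works, and water covers reagent contamination.

Yes, run it as is. I am confident that clones passing those checks will serve as your negative without further characterisation.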